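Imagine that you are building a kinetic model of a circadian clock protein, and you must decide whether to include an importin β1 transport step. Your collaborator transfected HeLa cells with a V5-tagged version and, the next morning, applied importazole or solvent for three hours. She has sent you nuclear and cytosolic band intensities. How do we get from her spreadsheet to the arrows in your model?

First, do not assume that the total is conserved. Three hours of importazole can deplete a transiently expressed protein, so even blocked cargo may dwindle in the cytosol. Ask her to run a non-nuclear V5 construct alongside, using the same promoter and treatments. Its cytosolic drop estimates the general decline. Draw your arrow only if the clock protein's proportional nuclear loss repeatedly exceeds both that drop and its own cytosolic loss, with the control's nuclear background undiminished. Request whole lysates for both constructs too, because depletion varies between systems and the two proteins may respond differently.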